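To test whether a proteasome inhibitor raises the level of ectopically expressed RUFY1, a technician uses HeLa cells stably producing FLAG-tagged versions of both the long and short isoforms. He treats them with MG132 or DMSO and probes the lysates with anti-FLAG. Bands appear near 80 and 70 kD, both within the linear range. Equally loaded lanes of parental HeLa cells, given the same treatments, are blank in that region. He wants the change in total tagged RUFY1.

**1. When is adding two RUFY1 bands a mistake?**

It is a mistake when one is unrelated protein. With sc-398740 in HeLa, the 70 kD band outlasts knockdown, so only the 80 kD band is quantified, as long-isoform RUFY1.

**2. Does that concern apply here?**

No. He used anti-FLAG, and the blank parental lanes show that both bands come from the tagged constructs.

**3. What should he calculate?**

He should add the two background-subtracted signals, divide by the loading control and express the result relative to that blot's DMSO mean.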